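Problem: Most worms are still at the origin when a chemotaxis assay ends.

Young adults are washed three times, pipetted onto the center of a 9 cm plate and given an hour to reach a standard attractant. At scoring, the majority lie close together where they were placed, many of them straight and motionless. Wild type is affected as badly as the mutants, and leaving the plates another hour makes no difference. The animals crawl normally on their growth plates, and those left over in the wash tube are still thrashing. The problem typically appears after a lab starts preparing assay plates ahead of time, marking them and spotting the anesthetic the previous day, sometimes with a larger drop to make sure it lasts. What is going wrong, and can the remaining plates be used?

The anesthetic, normally sodium azide, has almost certainly diffused through the agar overnight and is paralyzing worms at the origin. Larger drops make this worse. Discard the spotted plates as azide waste, since even partial paralysis biases the index. Unspotted plates are fine.

For the next run:

1. Pour and mark plates ahead if convenient, but add just 1 µl of 1 M azide per spot, minutes before adding worms.
2. Confirm the cause by splitting one tube of washed wild type between an old spotted plate and a freshly spotted one. Worms on the fresh plate should disperse within 10 to 15 minutes.
3. If both groups stall, wick away any liquid trapping them at the origin, and pour fresh plates if they still don't move.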